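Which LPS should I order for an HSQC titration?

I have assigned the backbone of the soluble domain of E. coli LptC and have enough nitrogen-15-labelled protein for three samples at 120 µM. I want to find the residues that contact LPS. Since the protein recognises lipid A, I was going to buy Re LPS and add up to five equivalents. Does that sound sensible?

Start with smooth LPS instead. Its long hydrophilic O-antigen helps disperse lipid A in water, even if your protein never touches the sugars. Re LPS is poorly soluble, so five nominal equivalents may supply very little accessible ligand. Rough LPS can show no binding even in detergent.

Use material free of protein, nucleic acid and capsular polysaccharide, in matched buffer without detergent. Record a reference, add 0.1 mg/mL, and divide each peak's intensity by its reference value. Repeat that check at every addition, because some proteins lose whole domains from the spectrum at 0.2–0.5 mg/mL, probably by binding micelles. If intensities hold, continue to about 0.8 mg/mL, or towards 2 mg/mL if shifts are weak.

Calculate √(ΔδH² + (0.14ΔδN)²), flag values above twice the standard deviation of your shifts, and look for a cluster on the structure. The cutoff may be just 0.02 ppm. Expect no saturation, and do not fit a Kd.

This advice rests on one transport system and one laboratory-purified serotype, so try any commercial batch on a single sample first.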